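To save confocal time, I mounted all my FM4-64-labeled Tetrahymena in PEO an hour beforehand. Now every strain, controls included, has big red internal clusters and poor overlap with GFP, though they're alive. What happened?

The hour in PEO is the likeliest culprit. With time under the coverslip, especially in PEO, living Tetrahymena can develop what look like multivesicular phagosomes, possibly from stress. These accumulate FM4-64, which would lower overlap if they lack your GFP protein. The FM4-64 also had an extra hour to move into late compartments and food vacuoles, possibly beyond those your GFP marks. Since the controls changed too, your strains are probably fine, but I wouldn't use these overlap numbers, even with the clusters masked, as other trafficking may be disturbed.

Next time, keep the cells swimming in shallow medium and label each strain on a staggered schedule, about 15 minutes apart. Use your usual pulse and chase (5 µM for 5 minutes is a reasonable starting pulse), add PEO just before imaging, and finish each slide within about ten minutes. Focus through each cell in the dye channel with GFP hidden, capture only those with few or none of these bodies, and log rejections.

To confirm, split one labeled control three ways. Image one portion promptly, hold one mounted for an hour, and hold the third in medium for an hour before mounting. If only the old slide looks bad, the mount is responsible, whereas clusters in both held samples point to chase time. If even the prompt sample has many, beyond the normal posterior clumps of endosomes, make fresh PEO or try a thin 2% low-melt agarose pad.

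You can still save confocal time by having cultures, dye aliquots and slides ready beforehand, and asking a colleague to label and mount the next strain while you image.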